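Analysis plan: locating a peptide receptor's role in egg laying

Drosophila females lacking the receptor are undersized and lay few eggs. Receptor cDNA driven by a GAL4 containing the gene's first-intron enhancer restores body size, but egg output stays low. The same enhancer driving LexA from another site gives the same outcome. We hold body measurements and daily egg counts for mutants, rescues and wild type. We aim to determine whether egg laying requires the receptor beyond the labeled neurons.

The shared enhancer could itself suppress laying and conceal rescue, even with size restored. We will therefore first count eggs from receptor-normal females carrying each driver without an effector, at rescue copy number, against matched driverless females. A deficit with both will implicate the fragment and make the failed rescues uninformative about location. We will then repeat rescue and knockdown without that fragment, using an unrelated enhancer verified to cover these neurons and be harmless alone. Full rescue plus reduced laying on knockdown will support action in that driver's cells. Additional cells will be considered only after these checks.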